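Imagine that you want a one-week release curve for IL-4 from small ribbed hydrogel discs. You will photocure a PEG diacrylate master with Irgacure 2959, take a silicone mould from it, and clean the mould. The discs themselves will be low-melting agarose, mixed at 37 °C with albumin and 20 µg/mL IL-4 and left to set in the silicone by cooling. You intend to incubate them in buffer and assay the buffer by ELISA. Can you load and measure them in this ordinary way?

**1. What should you do first, and what does it decide?**

Trace whether the IL-4 is ever present during a photocure. Dilute IL-4 or TGF-β1 cured into 4 kDa PEG diacrylate with Irgacure 2959 gives under 2% detectable release into PBS. In your plan, however, light and initiator only make the master. The cytokine goes into agarose, which sets by cooling. It encounters no initiator radicals, reacting acrylates or PEG diacrylate mesh, so none of the proposed explanations for that loss applies. Mix it in as intended.

**2. How do you collect the measurements?**

Cast replicate discs of known volume, along with cytokine-free discs for background. Keep some of the IL-4 stock to confirm the amount loaded. Once the discs have set, place each in a low-binding tube with a fixed volume of buffer containing carrier albumin, for example 1 mL, and incubate at 37 °C. Sample several times on the first day and daily thereafter, each time removing all the liquid and replacing it with fresh buffer. Store every sample alike, together with the usual known-concentration control. Dilute the samples into the ELISA's range and read them in duplicate against standards in matching buffer.

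**3. How do you turn the readings into a curve?**

Subtract the background and correct each reading for dilution. Multiply that concentration by the volume collected to obtain the mass released in the interval. Add up the masses to each time point, divide by the mass loaded, and multiply by 100. A 50 µL disc at 20 µg/mL holds 1 µg, so every 10 ng collected adds one percentage point. Do this separately for each disc, then plot the mean and standard deviation against time. Go ahead with direct mixing, and report that plot as the discs' cumulative release.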